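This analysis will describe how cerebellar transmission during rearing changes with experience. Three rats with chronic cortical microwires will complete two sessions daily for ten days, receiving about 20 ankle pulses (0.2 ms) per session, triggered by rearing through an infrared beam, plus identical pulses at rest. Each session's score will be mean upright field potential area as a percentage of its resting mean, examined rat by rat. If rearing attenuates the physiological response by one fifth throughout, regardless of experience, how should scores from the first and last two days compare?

From the rat's side, each session consists of exploring, rising through the beam, feeling a brief ankle pulse and receiving the same pulse at rest. The evoked volley reaches the cerebellum within tens of milliseconds, while a rear lasts roughly a second or more, so the animal is still upright when the response is measured. With familiarity it may rear less or startle less, but fewer rears would mainly reduce precision, and the attenuation is stipulated to remain constant.

Over ten days, tissue around the microwires may react and the tips may shift, changing response size considerably. However, upright and resting responses pass through the same electrode in the same session, so a change in gain cancels. Even if both halve, 40 divided by 50 gives the same score as 80 divided by 100. A false trend would require drift that affects the two postures differently, or a signal fading until noise contributes much of its area. Neither is likely while clear field potentials persist.

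Scores should therefore be about 80% in both the first and last two days for each rat, with sampling scatter but no systematic change, even if raw response areas drift.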